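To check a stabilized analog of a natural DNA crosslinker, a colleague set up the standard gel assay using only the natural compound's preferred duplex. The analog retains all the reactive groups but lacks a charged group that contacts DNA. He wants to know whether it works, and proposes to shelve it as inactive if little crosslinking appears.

That rule could discard an active compound. The missing group may have promoted binding at the native site while excluding others, so removing it can invert the preference. He should test both compounds on matched duplexes, including ones the parent rejects, under the same conditions. With exposure below saturation on each compound's best substrate, he should rank sites by crosslinked signal divided by crosslinked plus uncrosslinked signal. Evidence for inversion is thin, but this comparison distinguishes an analog that reacts poorly from one that reacts elsewhere.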